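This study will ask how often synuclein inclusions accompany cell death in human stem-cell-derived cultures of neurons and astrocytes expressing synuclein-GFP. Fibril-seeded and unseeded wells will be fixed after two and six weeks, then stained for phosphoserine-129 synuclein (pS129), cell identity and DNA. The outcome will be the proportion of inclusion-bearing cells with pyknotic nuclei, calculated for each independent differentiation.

Conventional scoring requires pS129, which may miss dying cells in mouse cortex strongly overexpressing A53T synuclein-GFP and could do so here. In a pilot, we will mark compact GFP blind to pS129, using unseeded thresholds, then calculate pyknosis with and without the requirement by cell type and week.

If estimates agree, we will keep conventional scoring. Otherwise, we will test negatives for amyloid dye binding and engulfment. Engulfed or dye-negative objects will be listed separately. If dye-positive, unengulfed objects raise the estimate, we will try GFP-defined scoring and report both figures.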